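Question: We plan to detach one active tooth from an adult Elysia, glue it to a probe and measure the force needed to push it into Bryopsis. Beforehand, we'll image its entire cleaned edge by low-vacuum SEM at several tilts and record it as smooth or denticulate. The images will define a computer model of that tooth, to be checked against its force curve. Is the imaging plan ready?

Best answer: Scoring just one of many repeated parts is risky when the score is extended to those left unseen. In Elysia, a smooth active tooth can coexist with denticulate descending teeth, so calling an animal smooth takes a survey of both limbs.

That error needs a leap from the tooth to the animal, and you make none. The tooth you image is the one you push and the one you model. Its neighbours contribute nothing to the force curve, and tilted SEM views of a clean, complete edge are the right way to score it. Go ahead with the single tooth.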